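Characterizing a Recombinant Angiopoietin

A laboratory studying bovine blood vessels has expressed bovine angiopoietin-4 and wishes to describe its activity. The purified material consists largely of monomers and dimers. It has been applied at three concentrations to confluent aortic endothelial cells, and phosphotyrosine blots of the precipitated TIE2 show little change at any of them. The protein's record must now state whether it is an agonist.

The record should wait for a measurement of TIE2 phosphorylation at cell-cell junctions. Poorly oligomerized ligands may activate only this small pool, whose contribution nearly disappears in an extract of whole cells.

Confluent coverslip cultures are exposed for one hour to a dose series beginning near 300 ng/mL. Vehicle sets the baseline, angiopoietin-1 demonstrates activation, and angiopoietin-2 shows recruitment with little activation. Fixed cells are labeled for nuclei, total TIE2 and phospho-TIE2 (Tyr992), then photographed at constant settings below saturation. Several hundred random junctions per treatment are traced without reference to the phospho image. For each, the quantity of interest is

R = (phospho-TIE2 − background) / (total TIE2 − background).

The denominator prevents receptor accumulation from being mistaken for activation. The protein is an agonist if R reproducibly exceeds vehicle across at least three experiments, which serve as the replicates. A negative entry requires negative imaging with successful controls.

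Experience with this assay comes from TIE2-overexpressing umbilical vein cells, so staining in bovine cultures should be verified by receptor knockdown.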